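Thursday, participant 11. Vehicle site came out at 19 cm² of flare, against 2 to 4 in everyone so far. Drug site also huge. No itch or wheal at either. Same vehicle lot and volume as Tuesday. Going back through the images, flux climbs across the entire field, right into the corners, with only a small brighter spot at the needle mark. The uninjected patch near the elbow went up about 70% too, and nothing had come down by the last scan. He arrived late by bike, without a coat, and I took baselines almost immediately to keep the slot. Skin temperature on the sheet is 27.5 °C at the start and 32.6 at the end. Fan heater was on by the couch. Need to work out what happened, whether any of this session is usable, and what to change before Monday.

Most likely he was rewarming. I took baselines on cold, constricted skin, which then warmed by 5.1 °C beside the heater, pushing much of the field over the flare threshold. The 70% rise in uninjected skin fits that, and cycling may have contributed. A vehicle reaction is unlikely with the same lot and a rise across the whole field. The spot at the needle mark is probably ordinary injection flare, which can occur without itch or wheal. That varies between labs, so I'll check it against our earlier vehicle scans.

The flare areas aren't usable. I can normalise each scan to the uninjected patch to see whether the response shrinks to the needle spot, but only as a diagnostic, since warming is uneven and changes reactivity. I'll keep the itch and wheal observations, flagged, log the exclusion, and rebook him on fresh sites if the protocol permits.

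Before Monday I need to make these changes.

1. Require 20 to 30 minutes of rest at 22 to 24 °C with the arm exposed, longer after cold or exercise. Late arrivals get rebooked.

2. Inject only once skin temperature holds within about 0.5 °C for ten minutes and three baseline scans agree within about 10%.

3. Warm the room beforehand and keep the fan heater off during sessions.

4. Check an uninjected patch on every scan.

5. Ask participants to dress warmly and avoid cycling in.

I'll also check the first ten temperature records and apply the same exclusion rule to everyone.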